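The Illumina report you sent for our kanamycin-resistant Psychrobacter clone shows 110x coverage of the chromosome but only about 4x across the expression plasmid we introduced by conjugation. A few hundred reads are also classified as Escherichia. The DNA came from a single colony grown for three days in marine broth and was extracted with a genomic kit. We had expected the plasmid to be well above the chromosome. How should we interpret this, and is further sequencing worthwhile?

Most likely, only a few percent of the cells carried the plasmid at harvest. Loss is plausible over three days, even with kanamycin, because marine salts weaken its activity. Check the backbone too, since pBBR1 and ColE1 vectors may not replicate in some Psychrobacter strains, though results differ between labs. Alternatively, the clone is a spontaneous resistant mutant with some donor carryover, although so few Escherichia reads fit that poorly unless the plasmid is very high copy. Those reads may simply be vector sequence or background, so check whether they map across the E. coli chromosome.

I wouldn't sequence more yet. Restreak twice on fresh, low-salt kanamycin plates alongside the parent, then test ten colonies by PCR for the plasmid and E. coli uidA. Grow a plasmid-positive, uidA-negative clone under selection, harvest in late exponential phase, and confirm by miniprep and digest. If none qualifies, repeat the mating with a DAP-dependent donor, testing your empty vector alongside a shuttle with a native Psychrobacter replicon. If only the shuttle is maintained, move your gene into it.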